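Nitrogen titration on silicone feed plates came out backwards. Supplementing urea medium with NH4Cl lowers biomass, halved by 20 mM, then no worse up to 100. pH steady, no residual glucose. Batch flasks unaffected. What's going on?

Most likely the ammonium is cutting your glucose feed. In standard silicone plates it roughly halves measurable delivery, levelling off at about 20 mM, while urea has no such effect. That would explain your plateau, lower biomass, no residual glucose and normal batch flasks. Ammonia may react with glucose inside the matrix, but the mechanism is uncertain.

Some high-release silicone is barely affected, so check your own plates. Incubate cell-free wells of your urea medium with 0, 20 and 100 mM NH4Cl, plus matching NaCl controls, under your usual conditions. Use one plate lot and measure glucose at about 6, 24 and 48 hours. The outcomes separate three causes:

1. If NH4Cl slows release much more than NaCl, ammonium is responsible. Express biomass per gram of glucose delivered, calibrating at each concentration. For a nearly even feed, keep every well above 20 mM or use a formulation you've checked is insensitive.
2. If release is unchanged, yield has fallen. Ammonium can impose an energy cost that excess glucose masks, particularly when potassium is low. Try an extra 20 mM KCl, and check supernatants for ethanol or acetate.
3. If both salts slow release equally, balance osmolarity across the series with NaCl. This fits least well, because an osmotic effect should keep increasing up to 100 mM.

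If you can't equalise release, run the key concentrations in pump-fed flasks. Also check that your urea alone doesn't already meet demand, roughly 7 mmol nitrogen per gram of dry biomass. If it does, extra nitrogen won't raise biomass even with matched feeds.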